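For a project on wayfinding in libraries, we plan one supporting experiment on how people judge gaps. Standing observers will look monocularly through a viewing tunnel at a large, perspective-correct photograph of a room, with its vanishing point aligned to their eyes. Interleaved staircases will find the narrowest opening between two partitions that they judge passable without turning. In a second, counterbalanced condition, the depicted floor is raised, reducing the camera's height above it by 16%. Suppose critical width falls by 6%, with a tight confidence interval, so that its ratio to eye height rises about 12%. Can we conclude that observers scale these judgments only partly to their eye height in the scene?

Full scaling predicts a 16% fall in critical width, and you would have 6%. The 12% rise in the ratio is the same result restated, since 0.94 divided by 0.84 is about 1.12. A tight interval makes noise an unlikely explanation, while counterbalancing and interleaving deal with simple order effects and anticipation. The monocular tunnel also removes much of the information that the picture is flat.

However, that ratio uses the camera's height, whereas observers can only use the eye height they perceive. For a height of 1.6 m, your manipulation raises the floor by about 26 cm. Someone who registered only 10 cm of that change, and scaled to it perfectly, would produce your result. If the partitions are, say, 4 m away, the missing 16 cm corresponds to just over two degrees in the angle between their bases and the horizon.

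Errors of that size are plausible. Aligning the vanishing point fixes the geometric horizon, but perceived eye level can be pulled by a couple of degrees by the surrounding layout. A constant error would largely cancel between conditions. Raising the floor, though, changes the layout itself: with the ceiling fixed, the room's vertical midpoint rises by about 13 cm, and any pull towards it would shrink your effect. Observers also feel an unchanged floor underfoot, which may draw the apparent floor towards its usual level. I can't say how strong either influence is in your display, but they need only be modest to explain much of the shortfall.

I would have the same observers indicate their apparent eye level on the partitions and its height above the depicted floor in both conditions. If perceived eye height falls by nearly 16% while critical width falls by 6%, partial scaling is supported. If both fall by about 6%, scaling may be complete.

Without that measurement, you can conclude that depicted floor height affects the judgments, but claiming partial scaling risks mistaking a partly perceived manipulation for a partly used cue.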